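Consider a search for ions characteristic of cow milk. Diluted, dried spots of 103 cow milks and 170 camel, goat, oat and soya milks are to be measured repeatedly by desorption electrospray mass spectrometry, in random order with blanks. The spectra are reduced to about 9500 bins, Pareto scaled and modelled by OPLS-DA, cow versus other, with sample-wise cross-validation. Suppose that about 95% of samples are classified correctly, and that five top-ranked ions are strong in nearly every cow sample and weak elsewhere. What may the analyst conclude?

With 9500 bins and only 273 samples, OPLS-DA could separate even arbitrary labels in its training data. However, the 95% comes from held-out samples, with each milk's replicates kept together. A model fitting noise would do no better than about 62%, the score for calling everything non-cow. Chance is also no credible explanation for five ions being strong in nearly all of 103 cow milks and weak in the others, and random run order protects against instrument drift. The analyst may conclude that the spectra really distinguish cow milk from these four alternatives, and that the five ions are good candidate markers, ready for identification by tandem mass spectrometry.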